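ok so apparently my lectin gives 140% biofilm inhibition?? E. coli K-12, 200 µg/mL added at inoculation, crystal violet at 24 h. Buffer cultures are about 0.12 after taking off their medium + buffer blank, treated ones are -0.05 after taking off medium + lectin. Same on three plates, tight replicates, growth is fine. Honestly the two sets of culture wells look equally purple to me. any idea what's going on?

My bet is that your medium + lectin blank is too high. Added protein can cause more staining in sterile medium than in a culture, possibly because bacteria degrade it or compete for the plastic. Subtracting that blank then creates false inhibition. Your -0.05 means the sterile lectin wells stain more than the treated cultures, so they can't represent the background in those cultures.

Plot all four raw groups, then subtract the medium + buffer blank from both sets of cultures and compare them across independent experiments. Report the lectin blank minus the buffer blank separately as interference. If the cultures match, as your eyes suggest, that will be about 0.17, and your result is no detectable change in staining.

There are three likely reasons for the high blank, in this order:

1. The lectin coats the plastic or precipitates, then takes up dye. Stain cell-free dilutions in both medium and buffer. If colour tracks dose, spin down the stock, recheck its concentration and try lower doses.
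2. The lectin stock is contaminated, so the blank grows its own biofilm. Streak some on agar, and sterilise it through a low-protein-binding 0.22 µm filter.
3. The blanks sit in edge wells that dry out or rinse poorly. Scatter them among the inner wells.

Any lectin staining that persists in the cultures could hide a real reduction. If background stays high, compare CFU from washed, scraped wells, adding the lectin's competing sugar to reduce clumping, or check coverage by microscopy.

Your 0.12 control signal is also weak, as is common with K-12, so small offsets become huge percentages. Try 28 to 30 °C for 48 hours in salt-free LB. For now, I wouldn't claim any inhibition.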